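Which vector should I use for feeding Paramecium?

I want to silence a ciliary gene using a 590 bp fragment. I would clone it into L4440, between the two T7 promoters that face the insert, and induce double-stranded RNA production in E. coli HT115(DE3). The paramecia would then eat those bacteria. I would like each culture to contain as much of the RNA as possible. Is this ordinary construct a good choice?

The best promoter layout for double-stranded RNA depends on where transcription happens. In one-tube, in vitro T7 reactions, inward-facing promoters give around three to seven times less than outward-facing ones that each have their own target copy.

Your RNA will be made inside HT115(DE3), where that penalty is absent at your length. For targets of roughly 260–1,500 bp in this strain, inward-facing promoters match the outward-facing design or give up to about double. Clone your 590 bp fragment into L4440, induce it and feed as planned.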